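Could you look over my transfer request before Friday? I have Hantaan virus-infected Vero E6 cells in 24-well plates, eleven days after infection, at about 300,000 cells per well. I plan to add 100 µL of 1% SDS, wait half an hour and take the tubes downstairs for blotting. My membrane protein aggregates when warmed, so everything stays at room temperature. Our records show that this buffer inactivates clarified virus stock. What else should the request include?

Switch your candidate buffer to 0.5% NP-40 for 30 minutes, and show that it works on infected cells before anything goes downstairs. SDS can destroy free hantavirus yet leave an unheated cell lysate infectious, so your stock records cannot support this transfer. Harshness is no guide either. Support for NP-40 is narrow, and Triton is not an equivalent.

Put this validation in the request:

1. Treat at least three of your fullest infected wells with 100 µL of the finished buffer, including inhibitors.
2. Remove detergent through two cycles of dilution and 100-kDa ultrafiltration.
3. Process saline-treated infected cells identically. Also add a little virus to processed uninfected lysate, to reveal whether leftover detergent would hide survivors. Both controls must grow virus.
4. Put each retentate on fresh cells for at least 7–9 days, ideally with further passages.
5. Assay the supernatants for immunostained plaques, since infected cultures may look healthy.

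One positive treated well rejects the buffer, whatever its titre. If all are negative, submit the results and wait for biosafety approval.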